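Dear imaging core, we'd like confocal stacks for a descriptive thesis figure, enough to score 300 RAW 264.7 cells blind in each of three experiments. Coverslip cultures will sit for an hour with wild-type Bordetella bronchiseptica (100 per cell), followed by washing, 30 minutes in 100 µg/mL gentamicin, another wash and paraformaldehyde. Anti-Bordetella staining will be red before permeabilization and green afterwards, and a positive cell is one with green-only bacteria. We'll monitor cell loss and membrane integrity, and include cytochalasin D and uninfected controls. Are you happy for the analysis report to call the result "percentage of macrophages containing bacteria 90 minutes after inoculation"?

An hour of exposure plus 30 minutes in gentamicin puts fixation at 90 minutes, give or take the washes. The word I need to weigh is "containing", which claims that bacteria are inside the cell without saying how they entered or whether they are alive.

If many cells showed green-only bacteria, what besides internalization could produce them? Surface bacteria missed by the red antibody would, but those should persist with cytochalasin D, whereas real uptake should fall sharply. Autofluorescent granules or antibody bound to Fc receptors would appear in the uninfected cultures. External bacteria killed by gentamicin keep their antigens, so they will still stain red and be excluded. Some gentamicin may reach internal bacteria, which would matter for colony counts, but a recently killed bacterium inside a macrophage still stains and still fits the description.

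If few cells were positive, my main suspicion would be cytotoxicity. Wild-type B. bronchiseptica can damage macrophages quickly through type III secretion, and at 100 bacteria per cell that is a real risk. Heavily infected cells could detach, or leaky membranes could admit the first antibody and turn internal bacteria red. Both would lower the score. However, cell loss and membrane integrity are already being monitored, so neither should pass unnoticed, and the figure can be read alongside those measurements. A microscopy percentage is ordinarily understood to describe the cells present at fixation. Digestion of bacteria beyond recognition could also lower the count, though probably little within 90 minutes, and the wording makes no claim about everything ever ingested.

Confocal stacks guard against missing bacteria above or below a single plane, and blind scoring limits bias over borderline objects. With 300 cells, the binomial standard error is at most about three percentage points per experiment, and three experiments will show the variation between days. That is adequate for a descriptive figure.

The proposed phrase matches what the staining measures, so I am happy for the report to say "percentage of macrophages containing bacteria 90 minutes after inoculation".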